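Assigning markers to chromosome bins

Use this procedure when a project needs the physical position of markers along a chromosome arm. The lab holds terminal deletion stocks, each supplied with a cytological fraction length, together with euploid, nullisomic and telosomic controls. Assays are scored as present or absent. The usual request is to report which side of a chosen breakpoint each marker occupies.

1. Always run the boundary stock with at least two independent, less deleted stocks, one broken just beyond it. A nominally terminal deletion can hide a reattached distal fragment, which neither replicates nor larger deletions will expose. Use the whole series for important genes.

2. Include all three controls, because bin calls assume the correct arm.

3. Record "proximal" only if the boundary stock and all less deleted stocks are positive, since true terminal deletions are nested. Record "distal" if the boundary stock is negative and the others are consistent.

4. Retest any marker retained by the boundary stock but missing from less deleted ones, as a reaction may have failed. If the pattern holds, place it from the other stocks. Bin shared exceptions separately, because they indicate a rearrangement.

5. With many markers, reorder the stocks to minimize nesting violations. Supplied fraction lengths can put close breakpoints in the wrong order.

6. Consult an assembly, genetic map or radiation hybrid map before choosing flanking markers, so that the placement has independent support.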